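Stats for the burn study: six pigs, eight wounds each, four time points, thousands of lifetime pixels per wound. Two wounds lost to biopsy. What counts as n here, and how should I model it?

Your n is six pigs for generalizing to other animals, with 46 wounds nested within them. If burn severity or treatment was assigned wound by wound, the wound is the experimental unit for that comparison, and each pig acts as a block. Pixels only make each wound's measurement more precise. Report both pig and wound counts.

I'd reduce each wound at each time to one prespecified summary, such as median lifetime, giving at most 192 rows. Then fit a linear mixed model with time as a categorical factor. In R, with unique wound IDs, use lmer(lifetime ~ condition * time + (1|pig) + (1|wound) + (1|pig:time)). The last term absorbs shifts shared within an imaging session. Add (1|pig:condition) if conditions are replicated within pigs, so the effect can vary between animals, and include body position if it matters. Use Kenward-Roger degrees of freedom, and report a few planned contrasts with confidence intervals and Holm-adjusted p values.

Keep any pre-biopsy data from the two lost wounds, since the model handles gaps without imputation. If they were chosen because they looked unusual, say so and rerun without them.

If the model won't fit sensibly, calculate your main contrast within each pig and run a one-sample t test on those six values. Plot them regardless, because six pigs agreeing is your most persuasive evidence.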